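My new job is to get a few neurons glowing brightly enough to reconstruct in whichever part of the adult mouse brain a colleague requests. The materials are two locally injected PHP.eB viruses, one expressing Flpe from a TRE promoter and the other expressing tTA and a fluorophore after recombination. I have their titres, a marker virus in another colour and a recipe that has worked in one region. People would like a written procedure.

My first question for each request must be which cell type they want. One universal dilution will fail, because infection is only the beginning: background Flpe must start the feedback loop, and copy number, promoter activity and leakiness differ among neurons.

I will list starting driver:amplifier ratios of 1:10,000–1:1,000 for CA1, 1:300 for cortex and 1:30 for Purkinje cells. That last value is tentative and needs confirming with our stocks. For unfamiliar cells, I will cover several orders of magnitude, including driver-rich mixtures.

To get the ratio, I multiply the Flpe driver's titre by its volume, divide by its dilution factor, then divide by amplifier titre times volume. Amplifier stays near 60% while I bracket the driver on both sides. I must resist watering down the whole tube, since switching depends nonlinearly on genomes per cell.

Each pilot gets replicate 250 nl injections and three weeks of expression. Then I count labelled cells among marker-positive targets. Good marker with few labelled cells needs more driver, and poor marker points to delivery or tropism. I want separable arbors just off centre.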